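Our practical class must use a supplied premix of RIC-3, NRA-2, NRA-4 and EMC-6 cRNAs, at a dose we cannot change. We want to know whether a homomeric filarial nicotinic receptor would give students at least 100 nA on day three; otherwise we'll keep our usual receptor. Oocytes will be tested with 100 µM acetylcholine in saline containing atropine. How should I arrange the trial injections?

Best answer: Native muscarinic responses are the usual worry, but your atropine blocks those.

What caught my eye was several helpers arriving together. Proteins that assist separately can hinder jointly, perhaps by upsetting assembly or competing for translation. In a search for useful helpers, a silent mixture can therefore get good candidates discarded.

You, however, are judging only the mixture, which you cannot alter. It may well suppress this receptor, but it would do so in class too, so any suppression belongs in your answer. Separate helper groups couldn't change the decision.

Inject the receptor with the whole premix at the class dose, run your usual receptor alongside, and count how many oocytes reach 100 nA on day three.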